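A genome analyst would naturally assume that a very short sequence match is worthless. But mobile elements called SVAs sometimes drag neighbouring DNA to new sites, and that cargo can be tiny, or shared with sibling copies. Insisting on a long segment with one genomic match therefore undercounts real events.

Cell biologists face a similar temptation when software groups genes into a pattern with no recognizable function. After a chromatin regulator is disturbed, that apparent junk can record real diversity, possibly because each cell activates different genes. Deleting it makes the population seem too uniform.

The biology is unrelated, but each quality rule mistakes a common property of true findings for a necessary one.

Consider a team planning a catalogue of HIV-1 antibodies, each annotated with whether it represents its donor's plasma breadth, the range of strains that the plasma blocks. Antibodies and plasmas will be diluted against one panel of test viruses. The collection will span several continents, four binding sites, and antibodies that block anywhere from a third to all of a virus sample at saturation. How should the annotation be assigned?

Some entries will lack a property usually taken for granted, and so risk being rejected as a group. The standard measure, IC50, is the concentration that halves infection. Like the minimum segment length, it cannot register small cases: an antibody that blocks only a third never gets a value. The catalogue would call it narrow and unrepresentative.

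Such an antibody may nevertheless recognize the very target responsible for the plasma's breadth. Where several curves flatten near or below half, the team should score the entire panel by IC20, the concentration that blocks 20% of infection. Support for that threshold is limited, so an unrelated antibody must fail it, and feeble antibodies must remain narrow. The annotation should then rest on whether antibody and plasma hit the same strains, with the lowest IC20s where plasma tolerates the greatest dilution.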